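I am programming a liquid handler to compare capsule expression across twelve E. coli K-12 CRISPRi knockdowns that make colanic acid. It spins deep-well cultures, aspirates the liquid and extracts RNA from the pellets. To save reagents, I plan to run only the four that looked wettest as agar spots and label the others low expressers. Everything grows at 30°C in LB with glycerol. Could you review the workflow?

Run all twelve, and change the harvest. Wet spots can chiefly indicate polymer that has left the cells, so your shortlist could omit much stronger expressers whose capsule stays attached. Those cells may also sediment poorly, which means the robot could aspirate them into the waste.

First, keep your medium and temperature, include the parent, and sample during exponential growth and stationary phase.

Next, centrifuge 1 ml of each culture at 3,300 × g for 10 minutes. Divide the turbidity halfway down by the reading before the spin. Where it stays high, exclude viscosity by checking that diluted cells still resist and added wild-type cells settle. If any strain resists, program lysis of whole culture for every well.

Then order the knockdowns by *wza* RT-qPCR, referenced to 16S rRNA and then the parent, with *rprA* as supporting evidence. A *wcaJ* deletion should abolish both wetness and poor settling.

Drier spots are not necessarily stronger expressers. Few strains have been examined this way, so compare your own spots and transcripts, and leave any unmeasured knockdown unranked.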